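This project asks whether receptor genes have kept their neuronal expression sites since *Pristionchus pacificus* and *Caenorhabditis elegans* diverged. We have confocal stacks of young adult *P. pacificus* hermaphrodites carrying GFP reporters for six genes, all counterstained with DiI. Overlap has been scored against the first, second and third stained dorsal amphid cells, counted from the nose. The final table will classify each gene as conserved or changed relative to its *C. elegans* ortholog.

Cell identities will be fixed before genes are classified. Homologous neurons can differ in dye uptake yet produce matching patterns, so importing the *C. elegans* order of ASK, ADL, ASI would make conserved expression look changed.

The primary criterion will be axon route. We will designate as ADL the cell whose axon avoids the amphid commissure and enters the nerve ring from the side, branching dorsally and ventrally. We expect this to be the third cell, making the second putative ASK and the first putative ADF. Stacks without a secure anchor will be scored as unresolved.

Separate preparations will test whether DiO marks the third cell, *Ppa-odr-3* the second and *Ppa-odr-7* the first. These also label ASJ, putative AWA and AWC, respectively. The first cell should bear paired cilia on a bulbous base, but cilium counts will not override axon evidence.

Genes will then be compared by homolog. No DiI-positive cell will be scored as ASI, which does not fill here. Because the ADF homology rests mainly on ending shape, we will report conclusions with and without ADF calls.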